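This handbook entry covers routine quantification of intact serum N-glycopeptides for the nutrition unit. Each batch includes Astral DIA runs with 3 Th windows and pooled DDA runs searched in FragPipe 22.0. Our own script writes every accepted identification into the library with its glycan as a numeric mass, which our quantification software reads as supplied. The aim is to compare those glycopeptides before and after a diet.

The script stores glycans by mass. Identifications go missing when FragPipe 22.0's default glyco-N-DIA exporter demands UniMod identifiers, but this library never passes through it, so ordinary library quantification applies.

1. Filter DDA results to a 1% false discovery rate, because library errors propagate to every sample.
2. Run the script as usual, since it preserves all accepted compositions.
3. Quantify both visits against that library, so that they share the same targets.
4. Review Y ions for changing glycopeptides, because similar masses can conceal different compositions.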